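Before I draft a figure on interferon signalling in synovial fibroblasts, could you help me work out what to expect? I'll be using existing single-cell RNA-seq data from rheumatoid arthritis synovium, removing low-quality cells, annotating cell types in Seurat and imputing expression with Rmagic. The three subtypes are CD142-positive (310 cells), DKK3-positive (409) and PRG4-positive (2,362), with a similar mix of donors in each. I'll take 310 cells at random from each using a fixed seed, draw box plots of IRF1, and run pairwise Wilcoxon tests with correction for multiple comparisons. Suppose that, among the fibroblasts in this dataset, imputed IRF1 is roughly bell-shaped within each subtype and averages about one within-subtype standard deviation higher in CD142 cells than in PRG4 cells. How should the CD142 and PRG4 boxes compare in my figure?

I'll go through what each step could do to IRF1 besides its intended job. Tissue dissociation can induce stress and inflammatory genes, and quality filtering can remove cells unevenly. Both are already reflected in the stated difference, though, so they bear on its biological meaning without changing the expected plot.

Imputation deserves more thought. MAGIC shares information among neighbouring cells, which narrows distributions and can make IRF1 partly reflect correlated genes. But the one-standard-deviation gap is already on the imputed scale, so I shouldn't shrink or enlarge it again. Smoothing does make cells dependent on one another, as does sharing donors, so the Wilcoxon p-value will overstate the biological evidence. The similar donor mix makes donor composition an unlikely source of the shift.

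Could subsampling distort the boxes? I keep every CD142 cell and a random 310 of the 2,362 PRG4 cells, and fixing the seed only makes that draw repeatable. The PRG4 median should wander by roughly 0.07 standard deviations, with the quartiles moving by a similar amount. That is far too little to hide a gap of one, and taking fewer cells doesn't systematically narrow a box.

I therefore expect the CD142 box to sit clearly higher, with modest overlap. For bell-shaped data, each box extends about 0.67 standard deviations either side of its median. Putting the PRG4 median at zero and assuming similar spreads, its box runs from about −0.67 to +0.67, while the CD142 box runs from +0.33 to +1.67. The CD142 median should lie above the top of the PRG4 box, the boxes should share about a quarter of their height, and the whiskers should overlap extensively. The corrected test should be highly significant, and I would describe the result as higher imputed IRF1 in CD142 cells in this dataset.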